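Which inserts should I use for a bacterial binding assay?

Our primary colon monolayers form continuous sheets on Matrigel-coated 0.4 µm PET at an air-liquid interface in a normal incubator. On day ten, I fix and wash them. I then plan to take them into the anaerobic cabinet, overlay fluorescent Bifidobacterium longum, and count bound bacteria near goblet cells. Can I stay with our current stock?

Keep your current inserts and run the overlay as planned. The deciding detail is that you fix the cells before they enter the cabinet. Living sheets on that membrane can die and detach at an anaerobic air-liquid interface with bacteria, which is when you would want Matrigel over an anchored, dried collagen I film on 8 µm PET. Yours only have to live through aerobic culture, which they already do. Standardize your washes, include a bacteria-free well for autofluorescence, and report the result as binding to fixed epithelium.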